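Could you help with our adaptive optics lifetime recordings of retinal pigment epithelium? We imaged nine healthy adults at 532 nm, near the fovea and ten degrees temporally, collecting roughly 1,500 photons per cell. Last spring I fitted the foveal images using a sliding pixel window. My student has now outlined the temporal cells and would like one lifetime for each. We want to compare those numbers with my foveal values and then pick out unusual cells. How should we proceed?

Reprocess both locations with one method before comparing them. In dim retinal data, fitting each cell's pooled photons tends to give longer mean lifetimes than window fitting, so your temporal site could look longer through analysis alone. Good χ² values would not exclude this.

At both sites, add up the unsmoothed histograms inside every complete cell, leaving out a one-pixel rim. Require 300 photons, fit two exponentials by maximum likelihood, and take τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂).

Next, subtract your old foveal values from the new ones. You need your own estimate because other groups' experience is mixed, and counts and fitting algorithm can both matter. Pooling may reveal a poorly sampled slow tail. If so, randomly thinning cell histograms to window-level counts should lower τm.

Pick unusual cells using phasors, since separate amplitudes and component lifetimes remain unreliable per cell. For each histogram h(t), plot g = Σh(t)cos(ωt)/Σh(t) against s = Σh(t)sin(ωt)/Σh(t), with ω equal to 2π times your pulse rate.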